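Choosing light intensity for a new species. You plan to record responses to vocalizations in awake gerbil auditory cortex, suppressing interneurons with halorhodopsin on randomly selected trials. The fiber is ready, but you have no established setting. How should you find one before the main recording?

Record spontaneous activity and call responses before any light. Start dim, and stop when spontaneous firing first clearly increases, since brightness alone does not indicate suppression.

In awake mouse auditory cortex, strong halorhodopsin silencing of interneurons can abolish sound responses and leave persistent bursting, compromising lit and unlit trials alike. This is one lab's unquantified observation, and results differ between labs, so treat it as a risk in gerbils.

Check light-off activity against your baseline after calibration and at the end. If it stays shifted, exclude the later data and try less light in an unexposed animal.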